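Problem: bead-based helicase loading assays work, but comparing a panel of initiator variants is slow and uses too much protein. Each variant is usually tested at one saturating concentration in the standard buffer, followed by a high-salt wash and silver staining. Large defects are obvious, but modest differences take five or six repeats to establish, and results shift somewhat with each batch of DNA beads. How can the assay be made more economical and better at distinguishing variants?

I would move from saturating ORC to a small, quantitative assay near the half-maximal concentration, since saturation hides modest defects.

- Titrate wild type once, from roughly 1 to 50 nM, keeping Cdc6 and Cdt1-MCM in excess. Choose a time when loading is still rising, often 5 to 10 minutes.
- Screen variants at two concentrations around that midpoint, and reserve full curves for the interesting ones.
- Add one more demanding condition, such as competitor DNA or extra salt during loading, adjusted to halve the wild-type signal. This exposes defects that standard buffer tolerates.
- Replace silver, which has a narrow linear range, with SYPRO Ruby or fluorescently labelled MCM and a standard curve. With labelled MCM, 10 µl reactions in low-binding PCR strips are practical.
- Make one pooled bead batch for the whole panel, measure its DNA content, and normalise to duplicate wild-type reactions in every run.

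Keep the high-salt wash and a no-Cdc6 background control. For hits, add a low-salt wash in ATPγS to separate recruitment defects from later failures. Measure all ORC stocks on one gel and confirm with a second prep, because concentration errors now look like phenotypes.

For dozens of variants, a luminescent tag such as HiBiT on MCM allows plate reading, once you have checked that the tagged helicase loads normally.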